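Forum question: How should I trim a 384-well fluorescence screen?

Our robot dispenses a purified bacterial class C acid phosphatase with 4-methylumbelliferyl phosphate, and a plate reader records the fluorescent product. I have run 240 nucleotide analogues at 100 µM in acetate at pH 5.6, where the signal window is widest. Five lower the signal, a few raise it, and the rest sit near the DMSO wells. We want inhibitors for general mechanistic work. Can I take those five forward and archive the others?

Best answer: Run all 240 again at pH 8 before archiving any. A ligand can look weak, or even stimulate, at an acid phosphatase's optimum and still inhibit in mildly alkaline buffer. Changing the detector does not remove that risk.

Set up matching plates in acetate at pH 5.6 and Tris at pH 8, with the same salt, magnesium and detergent. The alkaline plates will probably be slower, so incubate longer or add enzyme, checking that product accumulates linearly.

Methylumbelliferone fluorescence depends on pH, so stop both sets with enough carbonate buffer to bring every well above pH 10. Subtract enzyme-free wells containing each compound, then calculate relative activity as compound rate divided by DMSO rate at the same pH.

Keep anything that reproducibly falls below the control scatter in either set. Never average the two values, since stimulation could cancel inhibition. Give the signal-raising compounds a dose series in both buffers.

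Evidence for outright reversal is thin and comes from a nitrophenyl substrate, so your paired plates will show whether it applies here.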